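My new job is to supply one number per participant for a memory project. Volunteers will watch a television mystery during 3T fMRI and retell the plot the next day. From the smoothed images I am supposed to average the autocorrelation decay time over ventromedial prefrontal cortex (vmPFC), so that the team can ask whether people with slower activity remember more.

The recall result will inherit whatever goes into that average. My instinct says that bad voxels merely pull it down, but in smoothed 3T viewing data, vmPFC voxels with a low temporal signal-to-noise ratio (tSNR) tend toward longer decay. A high average therefore isn't automatically an underestimate. That pattern concerns voxels, and I can't assume it extends to differences between people. The picture also changes from lab to lab, so I need to look at ours.

Before averaging, I'll compute voxelwise tSNR, using the mean before denoising divided by the standard deviation over time, and plot decay against it for everyone. If the relation is reliably negative, I'll regress decay on tSNR across voxels and calculate adjusted decay = decay − slope × (tSNR − reference), with one reference tSNR for everybody. Averaging each person's own residuals would just give zero.

This could strip out real slowness, since the cause of the relation remains open. I'll hand over both maps and both averages, and we'll back a memory association only if it holds each way.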